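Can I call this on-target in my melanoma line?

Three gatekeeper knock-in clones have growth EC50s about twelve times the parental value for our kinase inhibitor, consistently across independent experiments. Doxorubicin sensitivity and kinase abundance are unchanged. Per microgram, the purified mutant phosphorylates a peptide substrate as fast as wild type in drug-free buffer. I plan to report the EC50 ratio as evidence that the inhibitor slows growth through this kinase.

Yes, go ahead. That ratio becomes unreliable when a gatekeeper substitution impairs the enzyme and cells lean on another kinase that the drug also blocks, which can hide resistance. Your peptide assay shows an unimpaired enzyme, so there is no shortfall to compensate for and no need for extra inhibitors to probe a backup. Report EC50(knock-in)/EC50(parental) with a confidence interval calculated from the log ratios of your independent experiments. A shift that large, shared across clones and absent with doxorubicin, supports on-target growth inhibition.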